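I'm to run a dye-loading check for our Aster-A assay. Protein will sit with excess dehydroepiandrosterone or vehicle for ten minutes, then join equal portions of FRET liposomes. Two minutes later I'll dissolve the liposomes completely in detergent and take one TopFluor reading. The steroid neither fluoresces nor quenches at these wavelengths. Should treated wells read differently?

An inhibitor bound in buffer and then exposed to membranes makes me pause, because it can relocate and its effect fade. Aster handled this way lags, longer with more steroid, and then transfers rapidly, probably as steroid enters the bilayers. Early rates overstate what is only partial inhibition, so rate comparisons call for steroid on the liposomes first, which nearly erases the lag.

My wells may well lag too. But detergent disperses all the dye, whether it was in donors or acceptors, and transfer never changes the total. I expect equal readings within pipetting error, and I'll keep the preincubation as planned.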